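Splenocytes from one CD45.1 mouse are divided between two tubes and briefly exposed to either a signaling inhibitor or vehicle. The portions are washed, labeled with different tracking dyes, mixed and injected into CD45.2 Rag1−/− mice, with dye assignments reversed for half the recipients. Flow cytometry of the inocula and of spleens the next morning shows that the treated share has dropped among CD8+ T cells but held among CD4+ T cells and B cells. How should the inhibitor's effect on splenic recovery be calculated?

For any lineage, let the number recovered equal the number injected multiplied by a shared host factor h, a donor background factor b and a treatment factor t. Set t = 1 for vehicle. Dividing treated by vehicle counts within one mouse cancels h and gives:

output ratio/input ratio = t × (b for treated cells/b for vehicle cells).

Normalizing to input therefore isolates t only when the backgrounds perform equally. That can fail when CD45.1 and CD45.2 donors compete for a few weeks in these hosts. Limited evidence indicates that wild-type CD45.1 CD8+ cells can pull two- to tenfold ahead while CD4+ and B cells stay level. Such experiments need a matched wild-type pairing to measure the background term.

Here, both portions came from one mouse, so that term equals one and the ordinary calculation holds:

log2(t) = log2(output ratio/input ratio).

Calculate this for each recipient and lineage, average equally over the two dye assignments, and report a confidence interval. No congenic baseline is needed, and a CD8+ interval below zero indicates that pretreatment reduced splenic recovery.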